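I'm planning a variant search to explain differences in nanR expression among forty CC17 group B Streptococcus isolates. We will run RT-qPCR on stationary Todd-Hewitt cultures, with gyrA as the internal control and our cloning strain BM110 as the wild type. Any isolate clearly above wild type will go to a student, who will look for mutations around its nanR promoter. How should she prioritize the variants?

Change the baseline before she starts, or she will be seeking mutations to explain normal expression. BM110 lacks SagCOH1II, a restriction-modification system found in about 90% of CC17. The system rejects plasmids without its methylation and increases nanR mRNA by methylating a site just ahead of the gene. Expect most of your isolates to exceed BM110 for that reason, which an alignment of promoter sequences cannot reveal.

1. Search all forty assemblies for SagCOH1II, with COH1 as the positive control.
2. Confirm methylation by incubating genomic DNA with Cfr13I for 1 h at 37°C. DNA methylated by the system stays intact, while BM110 DNA is cut.
3. Measure nanR against gyrA at matched OD600, and calibrate to COH1.
4. Group the results by carriage. Low values in noncarriers already have an explanation.

The isolates worth her time are those that differ reproducibly from others with the same methylation status. Give her that shortlist, and have her begin with variants that distinguish those isolates from the rest of their own group.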